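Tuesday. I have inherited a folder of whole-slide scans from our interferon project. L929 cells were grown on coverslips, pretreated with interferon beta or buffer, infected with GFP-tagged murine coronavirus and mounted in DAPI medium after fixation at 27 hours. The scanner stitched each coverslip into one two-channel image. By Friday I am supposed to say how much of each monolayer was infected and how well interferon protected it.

Cells fused by this virus lose GFP as they die, yet can stay on the glass. Scoring only green regions would miss them, probably most on my buffer coverslips, making interferon look weaker. I'll find syncytia in DAPI alone by merging neighbouring nuclei and keeping large clusters, checking the cutoffs against hand-marked examples and equally dense uninfected monolayers. Each coverslip gets a nuclear count, GFP area, and syncytium count and area, all per area scanned. I don't know how much has faded here, so I'll overlay the masks to find out.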